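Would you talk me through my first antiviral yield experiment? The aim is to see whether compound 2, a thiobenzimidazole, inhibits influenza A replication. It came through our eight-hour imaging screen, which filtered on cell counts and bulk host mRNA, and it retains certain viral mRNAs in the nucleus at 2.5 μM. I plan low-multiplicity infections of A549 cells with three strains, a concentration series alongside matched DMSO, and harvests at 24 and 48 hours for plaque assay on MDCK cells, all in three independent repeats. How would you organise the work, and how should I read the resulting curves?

Your treated and DMSO wells should differ only in the compound, but its effects on the host won't cancel, and an eight-hour screen can't guarantee health at 48 hours. Still, passing both filters argues against gross toxicity, and losing a fifth of the cells would hardly explain a tenfold or hundredfold fall in yield. I would mainly watch the highest doses, using uninfected viability plates in identical medium at both times.

Carryover into the plaque assay also affects only treated samples, but a thousandfold dilution turns 2.5 μM into 2.5 nM, so it matters only for barely diluted ones.

For each repeat, infect at roughly 0.01 PFU per cell, wash, and add threefold dilutions spanning about 0.1–25 μM with constant DMSO. Include TPCK-trypsin at a level your cells tolerate if the strains need it. Use separate wells for each harvest, freeze clarified supernatants in aliquots, and titrate each series together.

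Plot log titre against log concentration for each strain and time, marking the detection limit and overlaying viability. I expect dose-dependent falls around the low micromolar range, possibly narrowing at 48 hours as controls plateau. A tenfold or greater drop with viability near control shows inhibition of replication; discount doses where both collapse.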